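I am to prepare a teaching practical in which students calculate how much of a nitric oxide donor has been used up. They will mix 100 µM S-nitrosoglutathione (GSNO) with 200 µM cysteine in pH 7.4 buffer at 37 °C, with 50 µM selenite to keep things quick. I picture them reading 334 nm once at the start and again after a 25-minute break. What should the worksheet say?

Two readings would make the class underestimate how much donor is gone. With cysteine and selenite from about 10 µM upward, secondary products push absorbance back up after its fall, even with A500 subtracted. The students need spectra every 30 seconds for 30 minutes, a plot of A = A334 − A500, and the fraction (A_start − A_min)/A_start. At 50 µM, that would give only a lower bound, quoted with its time. The practical doesn't need that particular dose, so I'll accept a slower reaction and specify time courses at 0.5–3 µM.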